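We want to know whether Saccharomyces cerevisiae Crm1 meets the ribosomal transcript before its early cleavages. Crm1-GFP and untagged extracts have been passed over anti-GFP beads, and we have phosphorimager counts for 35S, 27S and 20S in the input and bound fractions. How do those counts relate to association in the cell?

The usual Tris/acetate/magnesium/Triton buffer suits assembly factors but can erase all three Crm1 signals. Roughly, signal above background equals amount associated × bait capture × complex survival. When survival approaches zero, association becomes unmeasurable.

Therefore, bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors. This complete mixture recovers 35S, 27S and 20S without added Ran. Known cargoes report on survival, so require 27S and 20S before interpreting missing 35S.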